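A number can be high for reasons unrelated to its label. Take ageing brains, where low spinal fluid protein goes with high water diffusion on scans. That looks like one disease process, but swollen fluid chambers may be watering down the protein and blurring into the scanned tissue.

Or take programs that predict protein partners. Proteins bind themselves unusually often, so a program that favours self-pairs scores well while discovering hardly any partners. In both, a passenger trait may be behind the impressive result.

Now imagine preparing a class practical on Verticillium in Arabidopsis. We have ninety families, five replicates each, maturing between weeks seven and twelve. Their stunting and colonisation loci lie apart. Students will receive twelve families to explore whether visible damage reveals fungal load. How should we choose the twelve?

Notice that the candidates vary along another axis. If it touches both measurements, choosing extremes of one drags the other along. Development time is our chamber size, and fast families are our flattering self-pairs. Pick the tallest and shortest, and students may decide that more fungus protects plants.

Traits with separate loci can still correlate. Slow families can be more stunted yet less colonised, which is probably why the healthiest-looking tend to hold more fungus, at about r = 0.3. Maturity is continuous, so we can't just delete a category as with self-pairs. First time the mock-inoculated plants, and multiply maturity's correlations with relative height and colonisation to predict the indirect trend. Then choose twelve families with closely matched maturity and varied stunting, and plate their shoot tips at first fruit maturity.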